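A dose of biotin frees a tethered fluorescent protein inside a cell, and its journey to the Golgi times protein export. After long starvation, this reporter can lag while other assays look normal, possibly because release itself slows. More cargoes on that tether would not settle the matter. In general, a confirmation cannot expose a fault in a step that it reuses.

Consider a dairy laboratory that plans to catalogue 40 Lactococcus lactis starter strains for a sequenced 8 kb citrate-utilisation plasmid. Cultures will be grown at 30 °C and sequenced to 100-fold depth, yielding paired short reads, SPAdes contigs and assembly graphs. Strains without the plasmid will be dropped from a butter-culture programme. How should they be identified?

Contigs and graph resemble two cargoes on one tether, since both depend on the assembler's simplification. A plasmid discarded there would seem absent twice, and a useful strain would be rejected.

In E. coli, SPAdes can lose whole plasmids from both outputs even though the reads suffice to rebuild them. For Lactococcus this is a suspicion, to be tested in the reads before any absence is declared. Map each apparent negative to the plasmid together with its own assembly. Calculate the fraction of plasmid bases covered, and divide median plasmid depth by median chromosomal depth. Calibrate both on confirmed carriers and noncarriers. An overlooked plasmid should be almost fully covered at carrier-like depth. Where coverage is patchy or very shallow, run PCR on the sequenced extract before dropping the strain.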